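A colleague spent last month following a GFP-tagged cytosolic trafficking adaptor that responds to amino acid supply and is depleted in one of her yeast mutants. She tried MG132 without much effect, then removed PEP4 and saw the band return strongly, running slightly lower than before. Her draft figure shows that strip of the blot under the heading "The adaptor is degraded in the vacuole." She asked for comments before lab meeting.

The rescued band runs faster, so the adaptor may have lost phosphorylation. Removing Pep4 could have changed nutrient signaling and erased a degradation signal, although that explanation is unproven. She should compare phosphatase-treated and untreated extracts across strains to test the shift. Above all, she needs evidence of delivery. Does the rescued protein collect inside CMAC-stained vacuoles? Does the mutant retaining Pep4 show luminal fluorescence and, on the uncropped blot, free GFP near 27 kDa? If the protein returns in the cytoplasm, her heading should read "Adaptor loss depends on Pep4, possibly indirectly."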